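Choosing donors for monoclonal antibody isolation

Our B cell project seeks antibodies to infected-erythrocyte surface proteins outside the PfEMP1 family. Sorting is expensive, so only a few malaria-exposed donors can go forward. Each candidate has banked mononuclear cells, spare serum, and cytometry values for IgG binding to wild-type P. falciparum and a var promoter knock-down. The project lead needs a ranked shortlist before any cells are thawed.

1. Do not rank on the existing knock-down values. That line seems to carry leftover PfEMP1, so a donor with strong PfEMP1 antibodies can top the list and waste a sort.
2. Prepare better screening cells. Choose a matched SBP1 knockout if available. Otherwise, expose intact knock-down cells to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. This clears most PfEMP1, although some variants resist.
3. Protect the antigens you want. RIFINs reportedly survive mild digestion, but 1 mg/mL cleaves them. As selectivity is not firmly established, blot for RIFIN and STEVOR, with a high-dose lane to demonstrate cleavage and an intracellular marker to show integrity.
4. Retest sera at 1:10 beside mock-treated cells, subtracting uninfected-cell and naive-serum backgrounds. Expect to lose around half of the knock-down signal, with differences between donors that can reorder the list.
5. Rank on the surviving signal, T, because it best reflects the desired antibodies. List T divided by mock wild-type binding as well, to show their share. The actual targets will need identifying later.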